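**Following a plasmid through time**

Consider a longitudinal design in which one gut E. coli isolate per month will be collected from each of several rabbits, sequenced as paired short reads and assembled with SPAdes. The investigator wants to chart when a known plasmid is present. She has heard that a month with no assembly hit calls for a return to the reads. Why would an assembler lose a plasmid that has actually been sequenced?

The mechanism is unknown, although assembly quality is one possible explanation. The behaviour itself is established: SPAdes can omit a complete E. coli plasmid from graph and contigs while the reads hold enough to reconstruct it. Because contigs are drawn from the graph, their agreement is not independent evidence. In a time series, the omission looks like a break in carriage.

Returning to the reads helps whichever analytical step is responsible. Regard each blank month as unresolved, strip adapters, trim at Phred 20 and assemble the pairs with plasmidSPAdes at its defaults. About half of the omitted plasmids come back. Align each predicted plasmid, or bin, to the target in QUAST, and accept it when the harmonic mean of aligned length over target length and aligned length over bin length reaches 0.95. Retain the original positives, since plasmidSPAdes has omissions of its own.

For months still blank, map reads to the target. Chart nearly complete coverage that includes plasmid-specific regions as likely carriage, and chart "not detected in the reads" where those regions are uncovered despite good chromosomal depth.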